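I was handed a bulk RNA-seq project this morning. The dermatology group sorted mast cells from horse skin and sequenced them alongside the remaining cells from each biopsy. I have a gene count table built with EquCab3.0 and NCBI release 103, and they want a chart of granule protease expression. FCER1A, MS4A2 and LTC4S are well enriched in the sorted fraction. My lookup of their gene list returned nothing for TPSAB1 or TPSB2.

If I wrote "tryptase not detected", I could be denying one of the most abundant transcripts in these cells. This annotation appears to call the tryptase gene RET, and a naming error would reach bulk counts just as it reaches single-cell counts. Searching unnamed loci would miss it, and product descriptions help only if they are right.

The other markers tell me the sort worked, so I will order genes by fold change over the remaining cells and look for names that do not belong, RET first. Then I will pull that entry's protein from the exact reference used. About 275 residues would suit tryptase, while about 1,100 would suit the real kinase. Length is only a screen, so I also need a close alignment to human tryptases with the catalytic histidine, aspartate and serine intact.

If all that holds, the bar goes on the chart as "tryptase (annotated as RET)". I will tell the group that the assignment is strong but indirect, and that it cannot separate TPSAB1 from TPSB2.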